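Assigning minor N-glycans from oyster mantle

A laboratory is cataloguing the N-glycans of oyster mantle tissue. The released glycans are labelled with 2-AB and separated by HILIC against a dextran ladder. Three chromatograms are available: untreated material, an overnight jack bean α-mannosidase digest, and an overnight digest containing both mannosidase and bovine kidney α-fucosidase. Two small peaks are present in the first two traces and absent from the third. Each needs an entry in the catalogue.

Both peaks need a separate β-N-acetylglucosaminidase digest and a mass measurement before either is entered as fucosylated. Bovine kidney fucosidase can contain up to about 0.2% glucosaminidase. Over a night, this may remove the terminal GlcNAc that shields an arm from mannosidase, allowing a minor glycan with no fucose to be trimmed away. Core fucose gives no such shielding, so it cannot explain the original resistance.

1. Consult the enzyme certificates, and add the substrates of any listed side activities to the candidate assignments.
2. Divide the sample into four aliquots. Leave one untreated, and give the others glucosaminidase, mannosidase or fucosidase alone. A peak that responds to glucosaminidase and wholly or partly resists mannosidase has terminal GlcNAc, although it could carry fucose too.
3. Locate the products in glucose units (GU). Uncapping moves Man3GlcNAc2, Man4GlcNAc2 and Man5GlcNAc2 bearing one extra GlcNAc from about 5.0, 5.7 and 6.7 to about 4.3, 5.2 and 6.2. Core fucose loss gives a similar shift of about 0.5 GU, so retention alone cannot decide.
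4. Determine composition by mass spectrometry. Fucose contributes 146.06 Da and GlcNAc contributes 203.08 Da. Investigate linkage only if fucose is found.
5. Incubate the fucosidase with a non-fucosylated, GlcNAc-terminated standard, matching the substrate amount, dose and time. If GlcNAc is lost, repeat the sample digest with recombinant enzyme, or use a shorter incubation that still cleaves a fucosylated standard.

Meanwhile, enter each peak as mannosidase-resistant and possibly GlcNAc-terminated, and omit it from fucosylation totals. Measure its abundance in the untreated trace, because mannosidase alone can remove much of an apparently resistant peak.

The contaminant's role in such losses is inferred and has not been directly demonstrated, and preparations vary. Step 5 tests it for the lot in use. Fucose confirmed by mass spectrometry stands in either case.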